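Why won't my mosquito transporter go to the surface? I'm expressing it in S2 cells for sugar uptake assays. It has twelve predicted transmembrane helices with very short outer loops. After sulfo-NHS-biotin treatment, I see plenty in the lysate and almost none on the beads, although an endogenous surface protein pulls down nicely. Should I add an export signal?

People usually read empty beads as failed trafficking, but this reagent also misses surface proteins lacking accessible lysines. Your endogenous control cannot exclude that. Before recloning, inspect your construct's predicted structure for exposed outer lysines, and test whether a known surface-localized version labels well above an ER-retained one. If you cannot establish both, image a fluorescent fusion confocally with a plasma membrane marker. Calculate the fraction of above-threshold marker intensity in pixels where the transporter also exceeds threshold. Compare with the retained version, then confirm by blotting isolated plasma membranes.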